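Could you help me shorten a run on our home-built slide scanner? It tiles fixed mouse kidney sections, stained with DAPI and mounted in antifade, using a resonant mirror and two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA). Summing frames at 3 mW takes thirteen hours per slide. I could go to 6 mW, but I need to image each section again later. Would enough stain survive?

If it survives now, it probably will. Do not assume cubic bleaching: fixed DAPI under such conditions bleaches with an exponent between 1 and 2, while signal follows about 1.7. Doubling power should speed fading two- to fourfold, rather than eightfold, and cut scanning to about four hours. At equal photon counts, the dose changes by 2 raised to the difference between those exponents, or about 0.6–1.2 times. Budget for 1.2. The evidence is thin, so first compare fading rate divided by signal on fresh tiles at 3, 4.5 and 6 mW.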